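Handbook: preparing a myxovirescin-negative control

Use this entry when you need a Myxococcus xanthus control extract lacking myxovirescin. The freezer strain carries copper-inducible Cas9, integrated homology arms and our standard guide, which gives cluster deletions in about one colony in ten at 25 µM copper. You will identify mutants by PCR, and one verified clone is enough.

1. Check the guide's usual yield. A brief 200 µM copper pulse is worth trying when mild induction gives nothing, because it rescues some such guides. This guide already works, so it needs no rescue.
2. Induce at 25 µM for 48 hours, which allows growth during editing, and plate without copper.
3. Test about 40 colonies by junction PCR, since that should include around four mutants.
4. Purify one positive and confirm that an internal fragment is absent, to exclude a mixed colony. Freeze that clone and use it as the control.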